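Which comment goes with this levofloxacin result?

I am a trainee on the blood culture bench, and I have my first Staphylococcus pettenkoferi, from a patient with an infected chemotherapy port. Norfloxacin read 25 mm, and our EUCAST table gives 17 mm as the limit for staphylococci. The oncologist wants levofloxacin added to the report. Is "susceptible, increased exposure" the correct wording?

Write "pending" for now, and get a levofloxacin minimum inhibitory concentration (MIC). Your zone is about 11 mm short of the 36 mm typical of S. pettenkoferi. This species has such large zones that even resistant isolates can clear the genus-wide limit at your reading. Report from the MIC, which is resistant above 1 mg/L in EUCAST version 15, and confirm resistance by another method. Evidence is still scant, so treat "below about 30 mm" as a provisional reason to test, and compare it with your laboratory's own paired zones and MICs.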